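Was your sample empty, or just late? Inflammatory macrophages release a burst of cytokines during their first day of stimulation and little of them afterwards. Change the medium before collecting, and you throw away what distinguished them from other subtypes.

Gene induction can deceive similarly. A protein synthesis inhibitor suppresses certain transcripts at first, yet they rebound, probably owing to stress signals and missing feedback. Either way, delayed sampling conceals something that really happened.

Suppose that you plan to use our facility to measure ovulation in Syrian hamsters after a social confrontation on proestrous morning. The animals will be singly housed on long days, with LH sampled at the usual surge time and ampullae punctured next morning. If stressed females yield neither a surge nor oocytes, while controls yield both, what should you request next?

A day separates your stimulus from your count, and the ampulla, like the culture dish, can lose its contents meanwhile. Early ovulation would then pass for blockade. Fortunately, oocytes travel onward within tissue that you can keep.

In stressed mice, flat evening LH and an empty ampulla do not prove that ovulation failed: some have oocytes lower in the oviduct, apparently released early. We can only suspect this in hamsters, so ask us to retain both oviducts and search them from end to end at collection. We will report oocyte location and number and flag damaged tissue. Score ovulation as undetected only when both sides have been fully searched and found empty.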